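Does a mosquito with malaria cysts in its gut become infectious? At moderate temperatures it usually does, if it survives. In the heat, many infections never reach the salivary glands, possibly because cysts are cleared or fail to burst. A census taken partway through a process misses every loss still to come.

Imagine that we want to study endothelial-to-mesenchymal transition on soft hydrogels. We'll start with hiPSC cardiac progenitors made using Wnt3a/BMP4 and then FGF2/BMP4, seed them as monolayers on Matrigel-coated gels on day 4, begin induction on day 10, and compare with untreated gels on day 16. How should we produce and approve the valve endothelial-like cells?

Approving them on day 10 would be counting cysts. Our salivary glands are the untreated gels on day 16, and any identity lost in between will shrink the apparent response. We might then wrongly announce that soft gels protect against induction.

In ordinary monolayers, cells specified with VEGF, BMP4 and TGFβ1 can look convincingly endothelial, with little ACTA2, and then slide toward mesenchyme by themselves. The last two factors are probably responsible. Labs disagree about how soon and how reliably this happens, and gels could change it too.

So begin with E6 plus 100 ng/mL VEGF alone, which suffices for these progenitors on conventional plates, and continue it in controls. Approve the method only once untreated day-16 gels match day-10 gels in cobblestone shape, PECAM1 and nuclear NFATC1, without a marked rise in COL1A1.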